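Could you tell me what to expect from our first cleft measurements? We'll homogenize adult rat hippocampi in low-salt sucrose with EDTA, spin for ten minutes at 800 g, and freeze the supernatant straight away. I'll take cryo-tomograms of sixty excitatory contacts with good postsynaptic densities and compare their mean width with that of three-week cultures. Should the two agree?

Your mean will combine objects that come through disruption with different amounts of their structure left. A contact can survive such treatment without its dimensions surviving, and then the average depends on which survivors you happen to sample.

Your supernatant will hold synaptoneurosomes, whose postsynaptic side is a sealed compartment, and synaptosomes, which keep just an open patch. The second group will probably pull your mean above the cultures', tempting you to conclude that adult synapses have wider clefts.

As a working prediction from one laboratory's evidence, expect 31 nm in cultures, 32 nm in sealed terminals and 40 nm in open ones. That is about 30% too wide, even with good densities. Your pooled mean would be roughly 32 + 8f nm, where f is the open fraction, or 36 nm for an even mixture.

Trace each postsynaptic membrane first, call it sealed, open or uncertain, and give each group its own mean. The sealed terminals are your internal control, sharing age, buffer and imaging with the open ones. Check that the difference repeats across preparations, then compare the sealed group with your cultures.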